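What do a worm and a fungus have in common at the bench? Antibodies stain a nematode larva's internal cells only once its cuticle has been partly digested. Strains need different digestion times, and nobody knows why, so a fixed time can leave some falsely negative.

Fungal walls give stronger magnetic resonance signals with help from a dissolved radical. Stirring the two together can fail where grinding succeeds, probably because the radical needs help to get among the dense polymers. Both signals depend on access as well as amount.

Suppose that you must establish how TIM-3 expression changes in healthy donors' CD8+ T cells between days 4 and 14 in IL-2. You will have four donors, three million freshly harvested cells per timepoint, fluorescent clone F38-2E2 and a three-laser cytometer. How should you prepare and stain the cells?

Again a reagent arrives from outside, so any enclosed target will be underestimated.

| Part | Worm | Fungus | T cell |
|---|---|---|---|
| Agent | Antibody | Radical | Antibody |
| Obstacle | Cuticle | Probably wall packing | Membrane |
| Opening | Digestion | Grinding | Detergent |

The table cannot tell you which sample hides more. Evidence from a few donors points to late effectors, whose expression you would wrongly call reduced. Here the outer signal also has its own value, as it shows what ligands can reach.

Remember that surface TIM-3 can fall while total TIM-3 rises, and measure them side by side.

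- Stain two aliquots with saturating antibody for 30 minutes on ice, and wash.
- Fix both in 2% paraformaldehyde for 15 minutes, wash, and try 0.1% Triton for five minutes.
- Block with serum and restain only the total aliquot.
- Report both background-subtracted late-to-early ratios, validating the total by immunoblot.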